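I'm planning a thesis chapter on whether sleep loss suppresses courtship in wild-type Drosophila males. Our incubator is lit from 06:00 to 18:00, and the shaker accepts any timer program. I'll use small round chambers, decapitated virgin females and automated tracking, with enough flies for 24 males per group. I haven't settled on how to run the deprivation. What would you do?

**Best answer:** Variation in female willingness is the classic nuisance, but decapitated targets largely remove it.

The open choice matters because you can only remove sleep by doing something else to the animal, for some length of time, ending at some hour. Too short or badly timed a treatment can leave behaviour intact, while a longer one brings extra physical stress that offers a rival explanation.

For you, the tempting program is 18:00 to 06:00, which would probably yield a null result and a chapter wrongly arguing that courtship withstands sleep loss. That window, ZT12-ZT0, leaves males near control levels. Twelve hours from 22:00 to 10:00 (ZT16-ZT4) does reduce courtship, and 16 hours impairs it severely. Nobody has established whether dawn arousal explains the difference. These patterns come from one strain, so pilot yours.

I would run three groups. Shake the first from 18:00 to 10:00 for 15 seconds per minute. Shake the second from 02:00 to 10:00 for 30 seconds per minute. Leave the third undisturbed. Give all three a 10-minute assay at 10:30, and use the tracking to confirm that the long-window males still walk, although they will be slower. Check parallel flies for rebound sleep against the same hours before deprivation.

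The two shaken groups each accumulate four hours of motion and have equal time to recover. If the 16-hour males court much less than the eight-hour males, you have grounds to attribute the difference to prolonged sleep loss.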